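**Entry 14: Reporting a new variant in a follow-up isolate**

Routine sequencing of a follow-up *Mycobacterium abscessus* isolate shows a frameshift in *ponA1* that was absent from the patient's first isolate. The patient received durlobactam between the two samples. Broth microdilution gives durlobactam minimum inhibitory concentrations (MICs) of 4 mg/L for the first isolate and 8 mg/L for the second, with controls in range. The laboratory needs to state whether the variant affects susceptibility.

**Action.** Suspect resistance and retest the pair by agar dilution.

**Explanation.** The gene encodes a penicillin-binding protein, and losing this drug target can confer durlobactam resistance. The agar MIC can climb more than sixteenfold while the broth MIC doubles at most. A doubling falls within ordinary assay variation, and extra broth replicates will not bring it up to a fourfold threshold. The reason for the discrepancy is unknown.

**Procedure.**

1. Fill 48-well plates with Middlebrook 7H10 agar containing twofold durlobactam dilutions from about 1 to at least 128 mg/L. Include drug-free wells.
2. Decide how haze and isolated colonies will be scored.
3. Adjust both isolates and a susceptible reference to an OD600 of 0.05. Spot 15 µL per well in the same run.
4. Incubate for five days. A temperature of 37 °C is reasonable, but validate it and the endpoint locally.
5. Confirm growth in the drug-free wells, then record the lowest concentration that prevents visible growth. The type strain should read about 8 mg/L.
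6. Divide the follow-up agar MIC by the first isolate's agar MIC. A rise of at least fourfold, confirmed in an independent run, indicates reduced susceptibility.
7. Use the genome data to confirm that the isolates are related. Apply the same testing to pairs with intact *ponA1*, since other resistant mutants can also escape detection in broth.

**Interim wording.** Report that "broth testing cannot exclude durlobactam resistance, and PonA1 loss causes high-level resistance on agar in laboratory strains."

**Limitations.** The fourfold threshold is not a clinical breakpoint. The evidence comes from one strain background and concerns 7H9 broth, so check Mueller-Hinton broth against agar yourself if you use it. Consequences for durlobactam–β-lactam combinations and patient outcomes are unknown. Continue broth testing for other drugs.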